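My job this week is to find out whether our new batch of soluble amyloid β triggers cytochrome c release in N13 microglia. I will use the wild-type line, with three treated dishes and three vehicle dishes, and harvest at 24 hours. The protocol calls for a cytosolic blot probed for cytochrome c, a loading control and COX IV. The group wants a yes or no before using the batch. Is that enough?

Cytosolic signal can mislead when ranking lines: amyloid-treated wild-type N13 cells lose more from their mitochondria than P2X7-low cells without showing more in the cytosol. But I have one line and a yes-or-no question. Any export or leakage would only shrink a rise, so a clear rise still means release.

I will check that COX IV is absent from the cytosol, normalise to the loading control, and compare treated with vehicle. A flat signal would not exclude release. I am running the protocol as written, and a clear, clean increase gets a yes.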